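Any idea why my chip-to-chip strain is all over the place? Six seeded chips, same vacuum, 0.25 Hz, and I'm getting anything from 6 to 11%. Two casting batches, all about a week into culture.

My best bet is the casting, since small differences in wall thickness, membrane thickness or cure change strain considerably. Sort your values by batch, then run all six chips on one vacuum line, tracking pores at the same mid-channel position.

1. If strain splits by batch, compare unseeded spares and measure cut sections. Standardise mixing ratio, cure and alignment.
2. If the spread disappears, suspect leaks or unequal tubing. Reseat connectors and match lengths.
3. If low chips catch up during a 30-second hold, something is slowing them. First clear liquid or debris from their vacuum channels.
4. If they still lag, or strain tracks confluence, cells may contribute. Thick, mature epithelium can damp motion, reducing strain at 0.25 Hz while barely changing held strain. This varies between setups, so compare one chip's recoil time and cyclic strain before and after trypsinising.

If the spread persists, set vacuum per chip or balance your groups by measured strain. Next time, screen chips before seeding and keep those within one percentage point of target.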